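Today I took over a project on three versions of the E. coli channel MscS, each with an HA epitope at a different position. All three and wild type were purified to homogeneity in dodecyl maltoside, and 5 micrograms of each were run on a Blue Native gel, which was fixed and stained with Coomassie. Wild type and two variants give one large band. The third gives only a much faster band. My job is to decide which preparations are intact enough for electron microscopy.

Could the large complex be in that lane without showing? That happens on native immunoblots, where a band appears only if an antibody binds. An insertion can disrupt epitopes and adjacent subunits can hide others, so a blot would call for a second antibody and a functional test before I blamed assembly.

But this is purified protein, stained in the gel. Coomassie needs no particular epitope, and there was no transfer step. If much of those 5 micrograms were at the full-size position, I would see it. I can read the gel in the ordinary way.

1. I'll check the purification records and an SDS gel to confirm that the third variant is full length, since a degraded protein would also run fast.
2. I'll confirm that detergent, protein concentration, and storage were matched across the four samples.
3. I'll inspect the wells and the top of each lane for aggregates, and check that the total stain is broadly similar between lanes.
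4. I'll compare each band with wild type on the same gel. Bound detergent and dye affect migration, so I won't assign an exact subunit count from soluble markers.
5. I'll scan the gel without saturation, subtract background, and divide the full-size band's signal by the total in its lane. That gives an approximate intact share under these conditions.
6. I'll repeat the gel with a fresh preparation to make sure that the difference is reproducible.

If those routine checks hold, I'll report that the third insertion impairs formation or stability of the complex in this detergent. That statement concerns the purified material, which is what will go on the grids, and I don't need antibodies or bilayer recordings to support it. The two variants that migrate with wild type go forward to microscopy, and I'll set the third aside.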